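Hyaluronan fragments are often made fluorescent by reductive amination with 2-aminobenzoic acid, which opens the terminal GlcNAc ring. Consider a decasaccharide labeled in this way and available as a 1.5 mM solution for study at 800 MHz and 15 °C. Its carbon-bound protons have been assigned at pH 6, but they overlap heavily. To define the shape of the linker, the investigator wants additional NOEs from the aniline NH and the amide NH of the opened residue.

Observing both protons well can require surprisingly alkaline conditions. The aniline NH appears to exchange through protonation even above neutrality, so it sharpens as the pH rises. The amide eventually broadens through base catalysis, but later than generic rates imply. The conventional compromise of pH 7.5 to 8 may give some restraints, yet it can lie nearly two units below the optimum.

Begin with pH 9.4 as the working estimate. Because it is based on a single compound and may vary with buffer and temperature, confirm it by titration. In 95% H2O and 5% D2O at 15 °C, record 1D spectra from pH 6 to about 10, using intervals of roughly 0.3 above 8.5. Inspect the two linker resonances themselves, since amides in intact rings are unreliable guides. Choose the pH that gives the best signal for the weaker of the pair, and collect the NOESY there.

Then assign proton and carbon shifts under these conditions and at pH 6. Negligible differences support a common conformation throughout the range, whereas large ones may confine the conclusions to alkaline solution. Unlabeled reference sugars should be kept out of base, which can epimerize or degrade them.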